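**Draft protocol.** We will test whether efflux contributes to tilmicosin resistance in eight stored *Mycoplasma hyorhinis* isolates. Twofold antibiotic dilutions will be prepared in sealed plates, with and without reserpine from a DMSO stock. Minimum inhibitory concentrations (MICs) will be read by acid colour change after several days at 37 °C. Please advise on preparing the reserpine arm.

**Comments.** The cells will spend days in a compound meant to disable just one of their functions. Harm builds with dose and time, and a sick system can give the very result expected of a selective treatment. Deleting an inhibitory receptor subunit in adult mouse hypothalamus, for example, can eventually kill the neurons, probably by overexcitation, so obesity blamed on altered signalling may reflect a lesion.

Your vulnerable cells are the mycoplasmas. If reserpine slows them, wells will stay red at lower antibiotic concentrations, and you will overstate efflux.

In the related *M. hyopneumoniae*, the customary 20 µg/mL inhibits growth unaided, whereas 5 µg/mL spares the strains examined and can still cut macrolide MICs several hundredfold. For your species this is only grounds for suspicion, so establish its tolerance:

1. Incubate about 10⁶ CFU/mL with 0, 5, 10 and 20 µg/mL reserpine, with equal DMSO and no antibiotic.
2. Choose the highest dose that changes colour together with the control. Go lower if even 5 µg/mL causes delay.
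3. Count colonies on drug-free agar daily through the full assay period. Treated and control curves should overlap.
4. Run the MICs at that dose, including reserpine-only and solvent-only wells for each isolate.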